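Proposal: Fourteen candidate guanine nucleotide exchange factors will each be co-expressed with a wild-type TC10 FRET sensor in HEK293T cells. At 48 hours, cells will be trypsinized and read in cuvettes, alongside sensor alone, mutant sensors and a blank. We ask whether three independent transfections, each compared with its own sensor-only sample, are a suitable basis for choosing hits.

Review: Cells are dissociated just before measurement, which can provoke changes that masquerade as their normal condition. Tissue digested for RNA sequencing, for example, starts transcribing stress genes even on ice. Here trypsinization drives the sensor from nearly full activity to baseline, which would conceal any inactivating GAP, however many replicates were run.

That loss matters when the effect sought is a decrease. Exchange factors activate TC10, so the lowered baseline gives them room to show, whereas attached cells may already be at the ceiling. Proceed in suspension with the three transfections. Subtract the blank, calculate the 527/475 nm emission ratio, and follow up candidates that consistently exceed sensor alone.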